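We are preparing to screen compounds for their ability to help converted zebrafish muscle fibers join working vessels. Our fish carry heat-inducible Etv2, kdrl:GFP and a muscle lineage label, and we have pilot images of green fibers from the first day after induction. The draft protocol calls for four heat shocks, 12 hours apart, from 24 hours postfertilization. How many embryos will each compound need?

The usual calculation scales up the pilot count, wrongly assuming that later shocks preserve the early response. Consider how a scorable cell arises:

Expected integrated cells = embryos × activated fibers per embryo × probability of persisting and joining a vessel.

The schedule affects that last term. Etv2 is normally transient, and fast muscle is competent at roughly 22 to 30 hours, so later pulses recruit nothing while still doing harm. One shock gives abundant ectopic reporter at 72 hours, whereas your four should leave essentially none. No practical sample size compensates for that.

Because this evidence is qualitative, first compare one, two and four shocks, starting at 24 hours and imaging at 72. Include equally heated siblings without inducible Etv2, and inspect native vessels and edema. Under the best schedule, count perfused, lineage-labeled cells, expecting only a small minority of activated fibers to qualify. Use their mean and variance per embryo in your power calculation.

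For follow-up in human cultures, also try several days of uninterrupted ETV2, with and without withdrawal, since those cells can convert while it stays on.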